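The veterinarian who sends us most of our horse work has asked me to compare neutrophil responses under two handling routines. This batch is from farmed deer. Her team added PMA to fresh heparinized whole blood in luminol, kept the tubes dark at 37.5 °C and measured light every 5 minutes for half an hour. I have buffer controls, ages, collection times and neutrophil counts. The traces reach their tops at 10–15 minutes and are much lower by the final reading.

Light from stimulated blood rises and falls on a schedule that depends on species and assay conditions, and a recording has to outlast the rise. With this veterinarian's horses, I would worry about a half-hour run. Equine whole blood with about 0.9 µM PMA at 37.5 °C peaks at roughly 50–60 minutes, so I would ask for at least 90 to avoid mistaking slow responses for weak ones.

These animals are deer, however. An early peak is what I expect from them, and the traces show both the peak and the decline. The window is adequate, and I can proceed normally.

1. I will settle the primary analysis before looking at group differences. It will compare entire curves after correction for cell number.
2. I will use the collection times to confirm that assays began within 30 minutes of sampling, and look over the buffer tubes for unusual background.
3. I will divide each light value by the neutrophil count from the same bleed. Handling can alter how many cells circulate, and I want to separate that from their activity.
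4. I will fit a mixed model containing routine, time and their interaction, with a random intercept for each deer and autoregressive errors for neighbouring readings.
5. I will compare versions with and without age using BIC.
6. I will add peak height and area over the recorded half hour as secondary descriptions. They tend to move together, so I will not present them as independent evidence.

My report will describe any difference as one in neutrophil responsiveness, because these measurements alone cannot establish stress as its cause. The team can keep its present schedule. If it later changes the species, the temperature or the PMA concentration, I will ask for a few preliminary curves to confirm that the downturn still falls inside the run.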